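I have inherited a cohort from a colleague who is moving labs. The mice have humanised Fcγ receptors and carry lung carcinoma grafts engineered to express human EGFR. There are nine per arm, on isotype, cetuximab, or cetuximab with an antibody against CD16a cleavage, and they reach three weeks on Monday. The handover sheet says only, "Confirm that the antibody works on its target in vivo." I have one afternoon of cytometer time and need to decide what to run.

What I need is a population in which cetuximab causes a loss that the blocker can prevent. My instinct is to use the grafts, but staining reports the balance of production, uptake and cleavage. Tumour NK cells and macrophages can end up with less CD16a on an effective combination, perhaps through receptor engagement or TGF-β. I could wrongly condemn a good antibody. Circulating monocytes may have no loss to rescue.

Monday therefore goes to blood NK cells. I will lyse anticoagulated samples and stain them cold straight away, having checked beforehand that my CD16 clone binds with the blocker present. I will select live CD45⁺CD3⁻NK1.1⁺ singlets, exclude myeloid cells and keep CD16 out of the gating. A fluorescence-minus-one tube will set the cutoff for each animal's percentage of CD16a⁺ NK cells.

Little is known beyond one model, so I must see cetuximab fall below isotype before asking whether the combination restores the percentage. If that is ambiguous, I will test whether the blocker preserves surface CD16a and reduces soluble CD16a after PMA.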